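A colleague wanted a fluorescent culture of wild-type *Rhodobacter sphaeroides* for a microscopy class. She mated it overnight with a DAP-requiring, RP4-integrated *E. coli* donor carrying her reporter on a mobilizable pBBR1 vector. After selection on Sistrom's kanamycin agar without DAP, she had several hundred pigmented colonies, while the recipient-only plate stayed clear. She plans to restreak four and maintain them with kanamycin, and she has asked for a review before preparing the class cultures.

Her procedure is sound, and she should continue. This species can give no colonies when mini-Tn7 and its transposase arrive on separate suicide plasmids. That situation calls for an additional conjugal helper and, for better yields, transposase expressed in the recipient beforehand. Her pBBR1 vector replicates in *Rhodobacter*, however, so no transposition is required, and her plates show that transfer is ample. Neither addition is needed. She should purify the four colonies without DAP, confirm fluorescence against the parent and keep kanamycin in the cultures to retain the plasmid.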